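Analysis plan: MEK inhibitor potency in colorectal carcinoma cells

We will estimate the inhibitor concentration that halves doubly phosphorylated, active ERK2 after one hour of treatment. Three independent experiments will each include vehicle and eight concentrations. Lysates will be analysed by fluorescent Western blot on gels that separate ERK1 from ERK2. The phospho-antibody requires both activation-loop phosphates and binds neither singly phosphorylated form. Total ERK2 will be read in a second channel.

**Choice of readout.** A phospho-antibody signal is ambiguous when it combines forms that can respond differently. Antibodies to 4EBP1 Thr37/Thr46, for example, bind both singly and doubly phosphorylated protein, and in gastric carcinoma cells high-dose rapamycin increases the single form while reducing the double form. Such signals call for additional sites and for peptide capture with isotope-ratio mass spectrometry.

Our antibody detects only doubly phosphorylated ERK. Whether the singly phosphorylated forms rise or fall, they add nothing to the band. The ERK2 band therefore represents the one state we intend to measure, and standard densitometry is appropriate.

**Procedure.**

1. Cells will be lysed on ice with protease and phosphatase inhibitors. Equal amounts of protein will be loaded, with each complete dose series and its vehicle control on one gel.
2. After transfer, blocking and antibody incubation, both channels will be scanned within their linear range.
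3. Phosphorylated and total ERK2 bands will be quantified in boxes of fixed size, with local background subtracted.
4. For each lane, R will be calculated as phospho-ERK2 intensity divided by total ERK2 intensity. The percentage remaining will be 100 × R(treated)/R(vehicle), using the control from that gel.
5. Percentage remaining will be fitted against log concentration with a four-parameter logistic model, separately for each experiment. The concentration at which the curve crosses 50% of vehicle will be recorded. A curve that stays above 50% will be reported as not reaching half inhibition within the tested range.
6. The three estimates will be averaged on the log scale, and the mean and its 95% confidence limits will be converted back to concentrations.

**Reporting.** A weaker normalised band will be interpreted directly as loss of doubly phosphorylated ERK2. We will present the three curves and report their geometric mean half-inhibitory concentration as the compound's potency in these cells.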